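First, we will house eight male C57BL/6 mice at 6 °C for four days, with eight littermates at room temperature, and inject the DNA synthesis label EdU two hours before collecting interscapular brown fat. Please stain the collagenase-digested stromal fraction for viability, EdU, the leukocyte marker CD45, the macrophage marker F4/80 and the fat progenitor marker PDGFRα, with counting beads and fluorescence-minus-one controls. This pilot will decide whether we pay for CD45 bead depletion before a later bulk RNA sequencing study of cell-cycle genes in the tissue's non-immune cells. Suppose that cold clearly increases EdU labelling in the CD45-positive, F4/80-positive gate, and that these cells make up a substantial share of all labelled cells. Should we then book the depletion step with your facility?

Could the labelled cells in that gate really be dividing progenitors stuck to macrophages? That would matter, because beads would then remove cells we want to sequence. However, such pairs should also carry PDGFRα, which is in the panel, and routine singlet gating removes most of them. Macrophages can also swallow labelled nuclei, but two hours leaves little time for a cell to copy DNA, die and be engulfed in numbers large enough to explain a substantial share of the signal.

Autofluorescence is another candidate, since macrophages are bright and cold could change their contents. The fluorescence-minus-one controls show where that background lies, and EdU incorporated during S phase usually gives a signal well above it. With eight mice per group and counting beads to distinguish absolute increases from shifting proportions, a clear rise is unlikely to be a gating artefact.

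We might also wonder whether the cells took up EdU in the marrow and then travelled to the fat. Newly labelled monocyte precursors need to finish dividing, enter the blood and cross into tissue, which generally takes longer than two hours. Local DNA synthesis is therefore the likelier explanation. Nor does the decision depend on their origin, or on whether some F4/80-positive cells are eosinophils or monocytes. Any recently cycling leukocyte can contribute cell-cycle transcripts, and all of these carry the CD45 that the beads recognise.

Those transcripts are largely the same in every lineage, so bulk sequencing could not tell us whose Mki67 or Top2a had risen. If leukocytes form a substantial share of labelled cells and respond to cold, leaving them in risks crediting their response to the non-immune population. Progenitors and endothelial cells lack CD45 and should remain in the flow-through.

Yes, given that result we should book the depletion as planned. We can be reasonably confident that the pilot has identified a real source of unwanted signal and that this step addresses it.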